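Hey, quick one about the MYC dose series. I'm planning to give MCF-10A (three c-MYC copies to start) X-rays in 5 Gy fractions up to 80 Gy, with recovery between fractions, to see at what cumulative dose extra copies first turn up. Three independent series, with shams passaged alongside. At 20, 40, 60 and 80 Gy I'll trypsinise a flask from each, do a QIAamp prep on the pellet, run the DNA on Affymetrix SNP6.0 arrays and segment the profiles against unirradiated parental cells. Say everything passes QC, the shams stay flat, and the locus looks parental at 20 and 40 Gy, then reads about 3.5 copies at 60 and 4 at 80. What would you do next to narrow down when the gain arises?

That 3.5 is the clue, since no cell carries half a copy. Reading array intensity as a genotype works for germline samples, where essentially every cell has the same genome. Your irradiated flask is a mixture of lineages, and the DNA prep averages them. A reading of 3.5 could mean half the cells have four copies or a quarter have five. Even 4 needn't be uniform.

This matters most for the early negatives. An extra copy in 10% of cells gives 3.1 against 3, a log2 ratio of about 0.05 before array compression, which segmentation will usually miss. As a rough estimate, you need 20–30% carriers to call it. Meanwhile, each 5 Gy fraction kills a large share of clonogenic cells, and regrowth lets a lineage expand through advantage or chance. With a twofold advantage per cycle, a clone could go from about 0.4% at 20 Gy to 6% at 40, 50% at 60 and 94% at 80. That reproduces your whole result with a gain already present at 20 Gy. Flat shams don't even exclude a rare parental variant that radiation selects.

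So I wouldn't just add arrays at 45, 50 and 55 Gy, because they would time the clone's expansion, and the gain probably arose earlier. I'd do interphase FISH with MYC and chromosome 8 centromere probes on the parental cells, shams and every dose, especially 20 and 40 Gy. Score roughly 500–1,000 nuclei against the sham background, taking care over replicated doublets and tetraploid cells. Freeze viable cells after each recovery, since extracted DNA can't be used for this. For frequencies below a few percent, sequence the 80 Gy cells to find each series' rearrangement junction, then trace it backwards by digital PCR, including in the parental DNA. The earliest positive sample gives you the latest point by which the gain existed.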